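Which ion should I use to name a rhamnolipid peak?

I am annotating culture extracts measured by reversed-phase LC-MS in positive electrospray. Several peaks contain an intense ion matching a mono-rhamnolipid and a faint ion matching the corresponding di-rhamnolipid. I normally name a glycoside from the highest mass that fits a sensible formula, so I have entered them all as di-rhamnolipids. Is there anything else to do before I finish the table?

Best answer: Such spectra can arise in two ways. A di-rhamnolipid can lose rhamnose in the source, or a mono-rhamnolipid can apparently gain one released from other molecules. The heaviest ion therefore need not be the parent, even with a perfect formula match, and your table may omit the real products.

Overlay the traces for each pair separated by 146.0579 Da. Count two compounds only if there are two peaks, normally with the di-rhamnolipid first on C18. If the faint heavy trace merely follows the intense light one, provisionally enter the mono-rhamnolipid and note its partner as a probable source artifact. This requires a gradient that resolves genuine pairs.

Intensity cannot prove the direction, so compare retention with both standards and see whether pure mono-rhamnolipid, at a similar concentration, gives the heavier ion. You could instead purify the peak and count anomeric NMR signals, one per rhamnose. Without either check, keep the name putative. Sugar addition rests on thin evidence, and there is no established intensity cutoff.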